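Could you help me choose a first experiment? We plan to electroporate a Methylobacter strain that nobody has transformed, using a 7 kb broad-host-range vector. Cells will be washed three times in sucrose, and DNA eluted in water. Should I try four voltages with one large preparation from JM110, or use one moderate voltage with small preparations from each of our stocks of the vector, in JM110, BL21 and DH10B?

Arcing is what people usually fear, but your washes and salt-free DNA should take care of that.

What separates your options is that one stakes everything on a single producer of DNA. Bacteria methylate the plasmids they copy, and the next cell may accept or degrade a plasmid according to that pattern. When the pattern is unacceptable, every delivery condition looks equally bad. JM110 leaves off both Dam and Dcm marks, so if your strain needs them, four blank plates would tell you nothing about voltage.

There is reason to suspect this in a methanotroph. Unmethylated DNA helps in many bacteria, but for Methylotuvimicrobium alcaliphilum the plasmid should come from Dam⁺ Dcm⁺ E. coli, since DNA without Dcm, or without both, yields nothing. Protection from cutting is the probable, unproven explanation. Even close relatives differ, so I can't predict your winner.

Take the second option. Use equal masses from DH10B (both marks), BL21 (Dam only) and JM110 (neither) on one batch of cells, with a no-DNA control. Repeat about three times, compare colonies per microgram after correcting for the fraction plated, and confirm by PCR. If all three fail, try conjugating the vector in and reisolating it as a fourth source. Scan voltages once you have DNA that works.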